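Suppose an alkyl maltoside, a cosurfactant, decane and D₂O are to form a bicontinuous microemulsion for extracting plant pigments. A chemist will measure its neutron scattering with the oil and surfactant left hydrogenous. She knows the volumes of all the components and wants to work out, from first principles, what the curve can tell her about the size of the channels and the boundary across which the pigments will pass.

Neutrons scatter from differences in scattering length density. Repeating oil and water domains produce a peak, whose Teubner–Strey fit gives the period d and correlation length ξ.

If the boundary is one step of height Δρ, blurred over t, the background-subtracted tail is Kq⁻⁴exp(−q²t²), with K = 2πΔρ²S/V. The invariant is Q = 2π²Δρ²φ(1−φ), where φ is the oil fraction of oil plus water. Division gives S/V = πφ(1−φ)K/Q.

Hydrated sugar headgroups may, however, form a third level. Its film-like q⁻² term would offset the damping, lowering fitted t and raising S/V.

Whatever the cause, good fits do give low t and high S/V for technical-grade di-rhamnolipid with isopropyl myristate and alkanediols, at equal oil and water volumes and 35 °C. The effect is not established for maltosides, but their bulky hydrogenous headgroups call for the same treatment.

Geometry supplies a check, since area scales as φ(1−φ)/d. Ethoxylates give the rough estimate 14φ(1−φ)/d, and a Porod excess beyond fit and background uncertainty signals the same discrepancy.

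She should therefore call t and S/V apparent, omit them if a shoulder spans the tail, and characterise the channels by d and ξ.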